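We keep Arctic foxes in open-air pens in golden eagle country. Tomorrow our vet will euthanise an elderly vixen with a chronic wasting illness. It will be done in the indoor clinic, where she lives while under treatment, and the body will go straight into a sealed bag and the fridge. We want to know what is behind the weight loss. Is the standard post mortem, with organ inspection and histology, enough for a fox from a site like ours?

Post mortem findings come from the animal's illnesses, from whatever killed it, and from anything that reached the body afterwards. When a fox is found dead outdoors, you have to separate those three.

That is when a site like yours needs extra care. Some captive Arctic foxes killed by golden eagles are punctured across the back of the neck and shoulders while the skull has no holes, so checking only the head for wounds can miss the kill. Some also have feathers in the mouth. For a carcass from the pens, you would open the jaws and skin the neck and shoulders, taking any feathers as a clue that cannot settle the cause by itself.

Your vixen, however, lives indoors, will die under the vet's hand, and will be bagged at once. No predator or scavenger has access to her, so there is no attack to uncover. Go ahead with the standard examination, look at the teeth and organs as usual, and fix tissues promptly in formalin for histology.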